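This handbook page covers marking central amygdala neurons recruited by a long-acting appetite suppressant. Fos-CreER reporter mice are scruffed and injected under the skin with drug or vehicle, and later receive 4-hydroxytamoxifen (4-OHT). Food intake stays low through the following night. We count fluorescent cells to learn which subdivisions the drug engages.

A rushed map, made with 4-OHT at one hour, could credit the drug with neurons activated by scruffing and injection.

1. Test drug and vehicle with two-hour and five-hour waits, because handling responses fade while drug responses may last.
2. Include animals receiving only 4-OHT to establish background.
3. Adopt the wait that puts vehicle near background while drug labeling stays strong. Contrast matters more than yield, because unwanted labels are permanent.
4. Treat five hours as a candidate until confirmed, since it is borrowed from preliminary formalin work.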